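The furnace method is meant to measure fluorine from the light that gallium fluoride absorbs. I'd have run it hot to be safe, but heating beyond what forms the molecule worsens interference. Phosphate's overlapping spectrum grows, and calcium lowers the signal, probably by taking fluorine for itself.

My other reading concerned polymers crosslinked through acetoacetate groups. Supplying plenty of the short linker 1,3-diaminopropane lowers the softening temperature, probably because half-attached linkers loop back on themselves instead of bridging chains. The mechanisms are unrelated, but both times the safety margin does the damage.

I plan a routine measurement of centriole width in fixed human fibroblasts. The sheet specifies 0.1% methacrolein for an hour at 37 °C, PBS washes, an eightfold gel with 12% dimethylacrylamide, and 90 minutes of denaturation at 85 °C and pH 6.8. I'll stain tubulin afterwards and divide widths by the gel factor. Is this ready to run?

Where is my own safety margin? It's the hour of anchoring, a duration familiar from other reagents and compared with nothing shorter. Once a reaction has done its job, further drive may mainly feed something unwanted. My hour answers to the extra heat and the spare linker, and the unwanted process is probably overfixation. Dense centrioles will expand less than the gel, so I'd divide by too large a number and report them too narrow.

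I couldn't have guessed how early methacrolein peaks: about 7–10 minutes under these conditions. Centrioles are roughly 15% smaller at 20 minutes and a third smaller at three hours. The loss at one hour isn't established, so I can't correct for it afterwards. I'll change the sheet to nine minutes, still separate from gelation, with PBS ready for three immediate five-minute washes. On the first gel I'll measure about 20 end-on rings and divide by the native 193 nm for that tubulin marker. The result should match the gel factor before I process the rest.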